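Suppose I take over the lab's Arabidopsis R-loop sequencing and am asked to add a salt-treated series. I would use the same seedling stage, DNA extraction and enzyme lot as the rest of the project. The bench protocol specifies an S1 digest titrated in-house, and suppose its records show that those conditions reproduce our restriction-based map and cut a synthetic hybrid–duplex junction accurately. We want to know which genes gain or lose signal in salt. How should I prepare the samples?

Seeing S1 makes me pause, because it can't simply be exchanged for mung bean nuclease. At 5 U per 100 µl overnight at 37 °C, mung bean nuclease gives Arabidopsis maps close to the restriction-based ones, while S1 gives much less similar maps and weaker known peaks. If I were replacing restriction enzymes from scratch, I'd take that mung bean recipe and follow it with sonication.

That warning concerns one set of conditions, though. It doesn't establish that S1 fails under others. The protocol I'd inherit has its own titration and meets the two tests I would care about: agreement with the restriction-based map and accurate cutting of a defined junction. Whatever makes S1 do worse in a straight swap, those records apply directly to my material and enzyme lot.

Changing enzymes would also add a technical difference between the salt series and everything else in the project. I'll follow our S1 protocol as written, with untreated seedlings and routine RNase H controls in the same batch.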